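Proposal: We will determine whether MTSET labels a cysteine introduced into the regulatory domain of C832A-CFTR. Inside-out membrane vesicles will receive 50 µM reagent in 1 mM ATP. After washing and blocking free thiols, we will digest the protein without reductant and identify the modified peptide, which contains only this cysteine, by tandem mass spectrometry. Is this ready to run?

Review: The applicants use a standard parent construct that retains reactive groups of its own. Such a background can supply a signal that is credited to the engineered site, provided the readout pools their contributions.

Current is such a readout. Cytoplasmic MTSET can lastingly raise C832A current two- to threefold, and MTSES can inhibit it irreversibly, probably through native cysteines. Laboratories differ on this, so anyone inferring labeling from current should check the parent first.

Here, however, the evidence is an adduct on an identified peptide with a single cysteine. Native cysteines may well be labeled, and the channel may well be stimulated, but neither event can be mistaken for that peptide's mass and fragments. The measurement answers the question asked, and I recommend running it as written.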